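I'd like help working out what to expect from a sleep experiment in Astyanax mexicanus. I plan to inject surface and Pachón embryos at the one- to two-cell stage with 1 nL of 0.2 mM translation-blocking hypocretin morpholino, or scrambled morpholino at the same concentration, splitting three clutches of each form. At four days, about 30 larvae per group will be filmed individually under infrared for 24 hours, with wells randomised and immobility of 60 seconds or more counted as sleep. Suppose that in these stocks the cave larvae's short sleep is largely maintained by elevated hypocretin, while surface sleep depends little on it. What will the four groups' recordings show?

Pachón larvae given the hypocretin morpholino should sleep substantially more than scrambled Pachón controls, moving towards surface levels. Scrambled Pachón larvae will sleep least, while both surface groups will sleep a lot and differ little from each other.

Blocking translation reduces the peptide that keeps the cave larvae awake, whereas surface sleep, on your assumption, barely depends on it. The rescue may be partial, because knockdown is incomplete and the morpholino becomes diluted by days four to five.

Some injected embryos will die, but to create this pattern, losses would have to be heavy and selectively remove short sleepers from the Pachón knockdown group. That is unlikely. Your dose is a modest 0.2 pmol, roughly 1.7 ng, and early losses mostly reflect needle damage and egg quality, which the scrambled siblings share.

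Test the interaction between form and morpholino on total sleep, with clutch as a block. About 30 larvae per group should reveal a large effect, appearing as more or longer sleep bouts in the treated cave larvae.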